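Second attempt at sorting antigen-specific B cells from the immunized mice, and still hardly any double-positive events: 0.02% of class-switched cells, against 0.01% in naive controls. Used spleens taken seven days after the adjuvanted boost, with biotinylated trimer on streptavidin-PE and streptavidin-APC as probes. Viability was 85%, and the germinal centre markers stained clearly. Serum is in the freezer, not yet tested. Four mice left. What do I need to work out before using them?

Find out whether the mice responded and whether the probes work, starting with the frozen serum. At 0.02% against 0.01%, you are effectively at background, and clear germinal centre staining doesn't establish a response to your trimer.

Run an IgG ELISA from 1:100 in threefold steps against naive serum, comparing tag- or lectin-captured trimer, your biotinylated batch on streptavidin, and directly coated protein. Include a conformational antibody as a control, and test a small bleed from the remaining four. Low titres throughout call for checking the immunogen and boosting again. Binding only to directly coated protein suggests a response to misfolded trimer, so check its stability in the adjuvant. Binding to the original but not the biotinylated trimer implicates the labelling.

If titres are good, the probes are my main suspect. Load compensation beads with a trimer-specific antibody they can capture, and stain with each probe, using an irrelevant antibody as the negative. Both colours should be bright. If not, remove free biotin, confirm biotinylation by streptavidin gel shift, and use lighter labelling or an AviTag if epitopes are masked. Assemble each colour separately and fresh, at about four biotinylated molecules per streptavidin, adding the streptavidin in portions. Titrate around 0.5 to 5 µg/mL of trimer for 30 to 60 minutes on ice, in biotin-free buffer (RPMI contains biotin). Add probes before anti-IgG or anti-kappa, which can interfere.

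Next, consider the tissue. After subcutaneous or intramuscular injection, the response is concentrated in draining lymph nodes, so the spleen may simply have missed it. Day seven is reasonable, but take those nodes too and stain them separately.

Once serum and beads both pass, use the best responder alone, with a naive control. Aim for at least 100,000 class-switched events, and look within the germinal centre gate. If cells are still scarce, enrich on anti-PE beads. Freeze spare cells so that further troubleshooting doesn't cost another mouse.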